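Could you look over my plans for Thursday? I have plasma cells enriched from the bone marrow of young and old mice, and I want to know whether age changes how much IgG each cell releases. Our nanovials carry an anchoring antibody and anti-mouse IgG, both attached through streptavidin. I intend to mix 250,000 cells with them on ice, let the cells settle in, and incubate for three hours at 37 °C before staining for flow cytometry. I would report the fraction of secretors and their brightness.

A nanovial keeps whatever IgG reaches it, regardless of which cell made it. Warm plasma cells release thousands of antibodies per second, and even the trickle that continues on ice can label neighbors in a crowded tube. Washing will not undo this, so your secretor fraction could be inflated.

Suspend the washed, chilled cells in 50 µL and add unconjugated anti-mouse IgG to 25 µg/mL to intercept that trickle. A biotinylated version could stick to the streptavidin. Transfer the mixture, unwashed, onto about 350,000 nanovials, mix, add 1 mL of cold biotin-free medium, and leave it on ice for an hour. Rinse twice with cold buffer on a 20 µm strainer, because leftover blocker would compete for your real signal.

Then cut your three hours to 30 minutes in warm, blocker-free medium, and stain on ice. Saturated nanovials could hide an age difference.

The dose is only a starting point for mouse marrow. Load a pilot with and without blocker, looking for dimmer empty nanovials and an intact bright population.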